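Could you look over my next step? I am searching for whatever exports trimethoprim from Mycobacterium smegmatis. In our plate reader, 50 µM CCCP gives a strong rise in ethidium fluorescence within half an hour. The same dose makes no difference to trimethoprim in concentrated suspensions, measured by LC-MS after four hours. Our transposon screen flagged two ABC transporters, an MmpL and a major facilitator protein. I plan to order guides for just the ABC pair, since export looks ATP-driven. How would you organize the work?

Order guides for all four. CCCP can raise ethidium yet leave a drug unchanged even when genetics implicates a pump from a proton-driven family. Substrates may differ in their sensitivity to the gradient, or your denser, longer incubation may weaken CCCP. The evidence is narrow and the cause unsettled. Repeat under matched conditions, but call a persistent null only "no detectable CCCP effect."

1. Confirm that each knockdown sensitizes cells to trimethoprim.
2. Induce CRISPR interference for 18–24 hours. Include a non-targeting guide and knockdowns of related transporters that were not hits.
3. Split each depleted and undepleted culture. Fix half in paraformaldehyde for one hour, at 4% for LC-MS or 2% for ethidium. This stops pumping but preserves gross envelope defects.
4. Verify that CCCP raises ethidium only in live cells, while a known wall defect raises it in both halves.
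5. Incubate with 20 µM trimethoprim for four hours, wash twice in the cold, and run LC-MS. Using signals normalized to an internal standard, compute A = pellet signal / (initial medium signal × optical density).
6. Compute R = A(depleted) / A(undepleted) separately for live and fixed cells, since fixation shifts the baseline. This comparison matters most. Across biological replicates, R above one only in live cells suggests efflux. R above one in both suggests a permeability defect, possibly with efflux too.
7. Measure calcein AM accumulation, which losing a selective pump should leave unchanged.
8. Restore a guide-resistant gene with its operon partner, and separately a predicted inactive mutant at similar expression. If only the active version lowers trimethoprim, activity is required. Score accumulation, because inactive protein can partly rescue growth.

Agreement would support efflux without proving direct transport. Redundant pumps can hide a single knockdown, and the fixed comparison is unreliable if its controls fail or if drug uptake or breakdown depends on metabolism.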